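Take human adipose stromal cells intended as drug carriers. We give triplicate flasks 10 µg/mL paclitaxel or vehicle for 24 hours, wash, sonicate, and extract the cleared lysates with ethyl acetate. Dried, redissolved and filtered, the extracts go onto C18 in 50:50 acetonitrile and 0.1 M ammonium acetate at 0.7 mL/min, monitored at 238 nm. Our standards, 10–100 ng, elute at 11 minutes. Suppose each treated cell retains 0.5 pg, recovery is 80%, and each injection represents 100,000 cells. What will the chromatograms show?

Paclitaxel is lipophilic and binds microtubules, so a portion stays in the cells through washing. After sonication it partitions into ethyl acetate, leaving salts, proteins and most polar metabolites behind. On C18 it elutes at the same time as the standard, with a peak area proportional to the mass injected. Here we expect 0.5 pg × 100,000 cells × 0.80, or 40 ng per injection, comfortably within our calibration range.

Could something from the cells themselves pass for that peak? Most extracted lipids absorb weakly at 238 nm and are retained far longer in 50% acetonitrile, while residual polar compounds run near the solvent front. Our vehicle extracts also carry essentially the same cellular material, so any native peak at 11 minutes would appear there too, and we would not mistake it for drug.

We therefore expect all three treated extracts to show a peak at about 11 minutes, with an area corresponding to roughly 40 ng of paclitaxel. The vehicle traces will share the early background peaks and lack the drug peak.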